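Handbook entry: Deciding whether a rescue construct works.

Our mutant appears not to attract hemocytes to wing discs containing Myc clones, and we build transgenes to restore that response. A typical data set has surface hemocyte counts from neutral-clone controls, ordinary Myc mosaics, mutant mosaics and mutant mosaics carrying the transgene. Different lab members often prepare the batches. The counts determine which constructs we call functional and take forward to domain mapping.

A hasty comparison can pass a dead construct because its discs were barely washed, or fail a working one because they were washed roughly. Any disc collects loose hemocytes, while recruited ones appear to cling more firmly. Washing selects between them, so settle it before judging rescue.

1. **Use a nuclear hemocyte reporter where possible.** Antibodies add washes. If they are essential, record every wash and agitated incubation and validate the full procedure against the reporter.
2. **Fix for 30 minutes in 4% paraformaldehyde at room temperature.** Shorter fixation might also affect retention.
3. **Begin with three or four gently rotated 10-minute washes in PBS with 0.1% Tween-20.** Soaking alone cannot be trusted to dislodge loose cells.
4. **Calibrate on neutral controls and ordinary Myc mosaics.** This step matters most. Mount both after each of zero to five washes and after any complete stain, then plot counts against wash number. Select a point with low, steady controls and clear retention on mosaics. Controls should lose more cells. That is the signal, so do not skip washes to prevent it. Experience in other labs is mixed, so confirm the separation yourself.
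5. **Apply that protocol to fresh samples of all four genotypes.** Everyone must use the same rotator speed, since force may matter as much as number.
6. **Read apparent failures against the curve.** High, erratic controls point to underwashing. Nearly empty discs, including positive controls, point to overwashing. Neither batch can judge a construct.
7. **Measure nuclear areas.** Larger areas suggest flattened cells and give a check that does not rely on detachment.
8. **Report wash-resistant hemocytes per disc, with wash number, duration and agitation.** The assay measures neither adhesion strength directly nor total contacts in life.

Advance a construct when it reproducibly raises counts above the mutant's in batches where both controls behave.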